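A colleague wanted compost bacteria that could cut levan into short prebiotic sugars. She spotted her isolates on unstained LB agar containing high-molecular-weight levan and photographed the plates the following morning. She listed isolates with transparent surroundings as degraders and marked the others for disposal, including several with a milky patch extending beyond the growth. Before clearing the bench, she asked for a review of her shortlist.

The shortlist should also include the isolates with milky patches. Partial digestion by an endo-levanase can make levan agar cloudier, so a very active strain may produce no transparent zone. Clearing probably comes later, when the longer fragments have also been hydrolysed. She should count either change as a candidate positive and identify the sugars in the agar, as follows.

1. Pour LB agar with 5 g/L high-molecular-weight levan that has been dialysed to remove small sugars.
2. Spot 5 µL of each overnight culture and a known non-degrader. If purified endo-levanase is available, include about 20 µg in 5 µL.
3. Leave the plates overnight at room temperature, then record cloudy and clear zones separately.
4. Cut plugs from beneath the growth, inside each zone, at its border and far away. Melt them at 100°C.
5. Load 0.5 µL of each on a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose standards.
6. Develop twice in a fume hood, using chloroform, methanol and water at 90:65:15 by volume.
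7. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat at 120°C for 10 minutes.

Uncut levan remains at the origin. An oligosaccharide ladder that is missing from distant and control plugs supports endo-cleavage and earns the isolate a place on the list. Fructose alone points towards exo-cleavage, but lengthy endo-digestion also builds up fructose and disaccharide, so ambiguous isolates need a liquid time course. Any ranking should use initial rates of reducing-sugar release.

The evidence for the cloudy appearance is narrow. Secreting bacteria, other levans and longer incubations may behave differently, so she should check one pilot plate by chromatography before settling her scoring rule or discarding anything.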